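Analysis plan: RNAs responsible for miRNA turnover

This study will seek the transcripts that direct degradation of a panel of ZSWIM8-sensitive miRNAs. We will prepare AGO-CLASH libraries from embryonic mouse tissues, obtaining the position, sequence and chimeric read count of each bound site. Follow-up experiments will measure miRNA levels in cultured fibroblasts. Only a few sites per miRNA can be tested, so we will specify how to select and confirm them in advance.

No site will be rejected for having few reads. Among conserved, well-paired sites from these tissues, chimera counts are poor predictors of trigger activity in fibroblasts, and an abundance cutoff could remove real triggers.

**Libraries.** We will enrich with biotinylated probes against the panel to increase its chimeric reads.

**Filters.** Sites must lie in UTRs or noncoding RNAs and match the seed perfectly. They may have at most seven consecutive mismatches after the seed and need at least six consecutive base pairs within the miRNA's last 13 nucleotides. Both paired segments must have positive vertebrate phyloP scores. These rules will miss triggers with little 3′ pairing, which occur in flies.

**Ranking.** We will calculate minimum free energy between each site and the miRNA's 3′ region alone, then select the three most negative per miRNA, passing over transcripts our fibroblasts do not express. This ordering is practical, although it has not been shown to outperform others.

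**Calibration.** Because laboratories differ in their findings on counts, we will locate several active known triggers, including Cyrano for miR-7, in the count and energy rankings before and after filtering, preferably using fibroblast libraries. This measures recovery without explaining it, and favors filters modeled on those triggers. If only energy recovers them, we will use energy. If counts do, we will combine counts with pairing while retaining rare, well-paired sites. If neither does, we will revisit depth, cell type and filters.

**Screen.** A CRISPR interference hit will require two guides that each raise the miRNA without raising its passenger strand. We expect most candidates to fail and many miRNAs to remain unassigned.

**Confirmation.** We will delete about 100–300 base pairs around each hit and measure the miRNA with and without ZSWIM8. Removing a main trigger should raise the miRNA and reduce its response to ZSWIM8 loss. A dominant trigger can entirely hide a minor one, so wherever degradation persists, we will combine deletions.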